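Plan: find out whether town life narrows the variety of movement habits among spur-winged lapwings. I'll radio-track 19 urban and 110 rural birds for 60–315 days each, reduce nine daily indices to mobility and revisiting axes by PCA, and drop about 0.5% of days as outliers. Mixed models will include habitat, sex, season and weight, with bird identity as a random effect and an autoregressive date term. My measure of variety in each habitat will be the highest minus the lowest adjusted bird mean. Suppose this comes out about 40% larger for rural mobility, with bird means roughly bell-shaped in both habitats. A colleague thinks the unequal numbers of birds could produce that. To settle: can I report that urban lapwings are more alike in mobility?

The measure of variety is a range, and a range grows with the number of individuals sampled. It depends only on the two most extreme birds, and 110 birds offer many more chances of finding extremes than 19 do. Unequal numbers would not bias the model's estimate of the mean habitat difference, but they do bias this comparison of spread.

The size of that bias can be worked out. For a normal distribution, the expected range is about 3.7 standard deviations with 19 individuals and about 5.1 with 110. The ratio is roughly 1.38, so two habitats with identical variation among birds would be expected to give a rural range nearly 40% larger. That is essentially the whole of the supposed result.

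Nothing else in the analysis removes this. Long tracking periods make each bird's mean more precise without adding birds. Dropping outlying days leaves consistently extreme individuals in place, and adjusting for sex, season and weight does not change how a range depends on sample size.

The better test is to fit separate among-bird variances for the two habitats, allowing separate residual variances too, and compare this with a model that has one shared among-bird variance. I should report the ratio of urban to rural standard deviations with a confidence interval. As a simple check, I can repeatedly draw 19 rural birds and see where the urban range falls among their ranges. On these numbers, it should land near the middle. With only 19 urban birds, their standard deviation will be uncertain by roughly a third either way at 95% confidence, so a modest real difference could still go undetected.

My colleague is right, and I cannot report that urban lapwings are more alike in mobility. A 40% gap in range is what equal variability predicts with these sample sizes.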